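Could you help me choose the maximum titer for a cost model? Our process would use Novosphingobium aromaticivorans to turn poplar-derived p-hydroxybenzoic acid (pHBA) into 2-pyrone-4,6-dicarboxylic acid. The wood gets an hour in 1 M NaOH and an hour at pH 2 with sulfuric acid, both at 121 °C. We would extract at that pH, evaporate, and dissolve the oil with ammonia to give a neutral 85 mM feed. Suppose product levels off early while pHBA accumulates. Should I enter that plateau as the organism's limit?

No, because the plateau may reflect your feed preparation. That oil can carry about four ammonium ions per pHBA, against one for pure substrate, so your feed could hold around 340 mM ammonium. Concentrated feed made this way can convert poorly. The evidence is thin and comes from one strain, and either ammonium or co-extracted organics could be responsible.

First record the ammonia needed for neutralization and assay pHBA. Calculate both their ratio and the absolute ammonium in the reactor, including medium and pH control. Take 100 mM as a rough warning level. Then run a few dilutions beside pure pHBA. If a diluted extract gives enough product for your process, keep the workup and cost that version.

If the model needs a cause, set up small buffered cultures below 20 mM pHBA with extract, pure substrate, and pure substrate plus matched ammonium salt. Similar failure of the extract and salt control means you should reduce ammonium. Failure of the extract alone means you should target organic inhibitors.

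If dilution cannot deliver your titer, try this route, which brings the ratio near one:

1. Adjust the liquor to pH 5.5 with 1 M NaOH and extract with ethyl acetate.
2. Back-extract 1500–1700 mL of solvent 20 times with 200 mL of water, maintaining at least 500 mL of solvent.
3. Reduce the pooled 4000 mL to 220 mL.
4. Neutralize with ammonium hydroxide and dilute into medium at 44.3 mM pHBA and 50 mM glucose.
5. Feed stepwise at pH 7, holding reactor pHBA below about 20 mM.

Recovery is similar to the oil route, and conversion can be nearly complete. That improvement may come mainly from the weaker feed, so don't extrapolate it to 85 mM. Enter the titer you verify at the feed strength you will use, and if you switch routes, charge for 20 extractions and nearly 4 L of evaporation per batch.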